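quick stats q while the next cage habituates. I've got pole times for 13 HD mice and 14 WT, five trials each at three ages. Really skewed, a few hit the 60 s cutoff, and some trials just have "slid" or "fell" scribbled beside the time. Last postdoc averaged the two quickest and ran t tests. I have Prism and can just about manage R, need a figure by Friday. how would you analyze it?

I'd score slides and falls as 60 s, like timeouts, then take each mouse's median of five trials at each age. Averaging the quickest two can reward sliding.

In Prism, compare genotypes with a two-sided Mann-Whitney test at each age, with Holm-Sidak correction for the three comparisons. Ranks cope with the skew and cutoff. Plot one dot per mouse with median and interquartile range, and add a panel showing each mouse's percentage of failed trials. Check that panel before reading faster as better, since impaired BACHD and young N171-82Q mice can beat WT times, though not in every lab. Rerun without slides and falls to see whether they drive the result, and state the rule in the legend.

That's enough for Friday. To claim progression, you'd need a genotype by age interaction, for example from a mixed Cox model (coxme in R), with mouse as a random effect and failures censored at 60 s.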